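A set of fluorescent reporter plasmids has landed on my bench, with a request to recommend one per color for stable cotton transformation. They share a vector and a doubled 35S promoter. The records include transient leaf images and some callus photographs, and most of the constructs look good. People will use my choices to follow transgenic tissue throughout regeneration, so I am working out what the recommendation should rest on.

These pictures come from the quick, early checks, before any somatic embryo has formed. They cannot show which proteins will last. G3GFP starts strong in cotton callus and then pales, while sfGFP and Clover persist. Since doubled 35S can give bright four-month embryos, my first suspect for fading should be the variant.

I will provisionally recommend sfGFP and tdTomato, with mCherry for fusions, and avoid G3GFP and mRuby2. That ordering is only qualitative and comes from one cultivar.

The essential job is to regenerate each untested candidate beside a proven reporter of its color, where one exists. Using several independent lines and locked settings per color, I will image callus, stage-matched embryos and organs, subtract empty-vector background, and calculate candidate over reference. A repeated decline after differentiation counts against the candidate. If both decline, I will examine the promoter or tissue.

I will test dim samples by PCR and western blot, favor young leaves for green imaging, and finalize my choices once fluorescence segregates with the transgene in progeny.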